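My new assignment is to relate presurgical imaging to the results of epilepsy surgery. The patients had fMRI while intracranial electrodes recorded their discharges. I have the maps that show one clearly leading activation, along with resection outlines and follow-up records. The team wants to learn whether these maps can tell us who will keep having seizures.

I should resist counting every unresected maximum as a forecast of failure. Electrode artefact may dim the real source, and outcomes are often good when a lesser cluster is taken out.

So I will overlay all significant clusters on each cavity and forecast failure only where surgery missed them all. Those maps get compared with maps whose peak was excised. Anything between stays separate and indeterminate, because folding it in would weaken the forecast.

Labs disagree and data are few, so I will test both groupings against our follow-up.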